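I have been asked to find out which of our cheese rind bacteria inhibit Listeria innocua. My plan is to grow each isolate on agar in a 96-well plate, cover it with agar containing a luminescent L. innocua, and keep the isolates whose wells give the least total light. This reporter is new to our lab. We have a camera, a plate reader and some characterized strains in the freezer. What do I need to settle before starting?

First I need to know whether a strong inhibitor will actually give me a dark well. Under an agar overlay, reporter cells can survive as a bright ring around a potent producer, and the reader would count their light. Staphylococcus aureus gives considerably more wrong calls in agar than in broth, whereas Escherichia coli Xen14 does about equally well in either, so I cannot assume an answer for Listeria.

I will grow known producers, including one with a hydrophobic antibiotic, and a fast-growing nonproducer on agar. Half the wells will get reporter in agar and half in broth, with reporter-only wells and reporter-free blanks for each. I will read and photograph them at 24 and 48 hours. Whether or not poor diffusion is behind the rings, this tells me which format sorts my strains correctly.

A hit must read no higher than the blank mean plus four standard deviations. Dimming alone does not prove antibiosis, so I will use triplicates and retest hits for inhibition zones. If broth takes the producers to background and leaves the nonproducer well above it, the rind isolates get broth.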